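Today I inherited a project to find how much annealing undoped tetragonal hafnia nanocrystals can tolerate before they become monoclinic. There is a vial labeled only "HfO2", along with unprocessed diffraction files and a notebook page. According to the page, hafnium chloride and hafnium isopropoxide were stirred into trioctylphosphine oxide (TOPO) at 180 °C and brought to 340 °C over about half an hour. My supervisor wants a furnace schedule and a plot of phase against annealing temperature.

I cannot measure a transformation if the powder starts out monoclinic, and that half-hour climb should have made monoclinic rods. They probably nucleate before the flask reaches its final temperature. I will check the files, but plan on fresh material made by adding the solids to fully heated solvent.

I will premix 2 mmol of each precursor in the glovebox and heat 10 g of degassed TOPO separately to 340 °C under argon. Behind a shield, with hood venting and vigorous stirring, I will add the powder in one portion against an argon counterflow. After a provisional two-hour hold, I will cool to about 80 °C and wash with acetone. Addition at 390 °C would provide slightly smaller tetragonal dots if we want a second size.

Diffraction must confirm the starting phase before anything enters the furnace. Its survival through ligand removal and annealing is untested, so I will measure again after each treatment. I will avoid judging by high-resolution imaging, which can cause the transformation itself.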